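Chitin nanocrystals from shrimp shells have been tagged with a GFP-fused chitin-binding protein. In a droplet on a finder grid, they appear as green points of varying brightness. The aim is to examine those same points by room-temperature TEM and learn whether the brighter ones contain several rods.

Each image pair records positions first in water, then after drying. The difference combines a shared coordinate change with each rod's own movement as water recedes. Landmarks correct only the shared part, and drying beforehand dims GFP, so the rods must be immobilized while moist.

Mix the suspension 1:1 by mass with 2% gelatin, warm at 45 °C for 15 minutes, cool, deposit on a fresh grid and blot. Image fluorescence promptly, then dry for TEM without rinsing. Evidence is limited to cellulose, so check brightness, TEM visibility and matching neighbor patterns.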